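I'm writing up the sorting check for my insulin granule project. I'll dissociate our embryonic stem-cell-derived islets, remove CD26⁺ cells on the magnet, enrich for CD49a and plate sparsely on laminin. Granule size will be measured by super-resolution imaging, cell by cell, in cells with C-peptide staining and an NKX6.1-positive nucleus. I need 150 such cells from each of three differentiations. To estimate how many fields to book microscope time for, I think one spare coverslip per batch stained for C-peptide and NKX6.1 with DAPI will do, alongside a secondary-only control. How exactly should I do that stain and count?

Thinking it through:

The first thing I wonder is whether the sort leaves cells that would fool this count. Enterochromaffin-like cells can carry NKX6.1 but generally lack C-peptide, while residual polyhormonal cells can carry C-peptide but usually lack NKX6.1. Requiring both largely handles them, and since your pilot uses the same definition as your final imaging, imperfect sorting just means more fields. Uneven attachment to laminin could shift the proportions, but a sister coverslip plated at the same density and fixed on the same day captures that too.

For the stain, then, fix in 4% paraformaldehyde for 15 minutes at room temperature, wash in PBS, permeabilise in 0.2% Triton X-100 for 10 minutes and block in 5% donkey serum for an hour. Incubate overnight at 4°C with rat anti-C-peptide and mouse anti-NKX6.1 at the dilutions intended for final imaging. Wash three times, add donkey secondaries cross-adsorbed against the other host for an hour, then add DAPI, wash and mount. Treat the control identically without primaries, and use it to establish background at matched exposures.

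For the count, image a preset grid across the coverslip at 20× or 40× until you have about 300 nuclei, keeping empty fields. Score a cell when NKX6.1 overlaps an intact nucleus, C-peptide lies in its own cytoplasm, and it is separate enough to measure. Divide the qualifying cells by the total area surveyed, then multiply by the area of one super-resolution field. Dividing 150 by that yield gives the fields needed for that batch. At 0.5 cells per field, for example, you need 300, or about 360 allowing for rejected images. If you navigate directly to qualifying cells, budget nearer 180 acquisitions plus searching time.

I'm confident that one coverslip per batch with your secondary-only control is enough for a booking estimate, so go ahead as planned.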